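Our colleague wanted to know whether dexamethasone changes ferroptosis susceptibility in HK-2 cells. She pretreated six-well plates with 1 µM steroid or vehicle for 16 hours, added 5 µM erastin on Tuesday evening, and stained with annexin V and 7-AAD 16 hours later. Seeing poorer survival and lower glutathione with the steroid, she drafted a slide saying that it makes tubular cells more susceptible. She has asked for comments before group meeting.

The slide is justified only for the hour sampled. By 24 hours, the ranking may be the opposite. Besides depleting glutathione, dexamethasone raises ferritin and lowers labile iron, which may slow subsequent killing enough for vehicle cultures to fare worse. The first two additions below matter most.

1. She should repeat the same pretreatment and harvest from the onset of death until most controls are dead, including 16 and 24 hours. Floating cells belong in every sample.

2. Counting double-negative cells as viable, she should compute R = viable fraction with dexamethasone and erastin / viable fraction with vehicle and erastin, separately for each replicate and harvest. Reversal requires a treatment-by-time interaction, with R below 1 early and above 1 later. Curve areas and half-maximal death times can conceal it.

3. Any late benefit needs confirmation by LDH release and C11-BODIPY oxidation. Ferrostatin-1 and deferoxamine should rescue the cells. If cumulative death drops within a group, she should look for lost cells or regrowth.

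4. Ferritin heavy chain and labile iron should accompany glutathione at both phases, with steroid-only wells included. For iron, she can apply 1 µM FerroOrange in serum-free medium for 30 minutes and read at once, unwashed. Ferritin can rise during sensitization, so a stronger band does not prove protection.

5. She should compare sorafenib and FINO2 with RSL3 and FIN56, sampling each over time. Protection may be absent with the latter pair, which would not rule it out for erastin.

6. A steroid dose series and glucocorticoid receptor knockdown would test specificity. Knockdown should remove protection and weaken ferritin induction.

The reversal has support from just one line, and iron's causal role still needs ferritin knockdown or iron repletion. Any animal follow-up should assess tubular injury, kidney function, and inflammation separately, because less cell death need not improve creatinine or urea.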